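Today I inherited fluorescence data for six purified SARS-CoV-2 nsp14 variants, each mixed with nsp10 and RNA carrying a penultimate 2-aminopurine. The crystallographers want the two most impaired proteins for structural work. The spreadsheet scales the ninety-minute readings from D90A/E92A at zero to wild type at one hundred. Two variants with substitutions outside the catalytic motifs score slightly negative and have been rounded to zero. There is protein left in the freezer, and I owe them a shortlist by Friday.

First I must reset zero to RNA without enzyme and treat D90A/E92A as another unknown. Whether it retains activity is contested, and nobody has established why laboratories differ. If our preparation cuts slowly, those negative scores could belong to variants that are more impaired than it is. Substitutions outside the motifs can do that, so only measurement can settle the order.

Next I need to know where any signal comes from. Using separately purified subunits, I will run nsp10 alone, every nsp14 alone and every mixture at matched concentrations. If a single component gives a comparable rise, I will suspect contamination and hold that result out of the ranking. A rise that needs both supports intrinsic catalysis, although I cannot exclude wild-type carryover this way.

My pilot will contain 10 µM duplex RNA, 0.05 µM nsp14, 0.5 µM nsp10 and 2 mM magnesium at 30°C. I will excite at 310 nm and collect at 380 nm. Equimolar standards of intact RNA and free reporter will give me conversion as (F − F_RNA)/(F_free − F_RNA).

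I can keep our substrate, provided I remember that releasing its reporter takes two cuts, whereas a terminal reporter would take one. Slower variants should lag longer, so I will record whole curves far beyond the wild-type plateau.

I will then rank by lag and subsequent linear slope per unit enzyme. The ninety-minute endpoint can flatter weak variants, which keep working after wild type has run out of RNA. Roughly, conversion at time t is 1 − exp(−3rt/T), with r the relative rate and T the time for wild type to reach 95%. A variant with 5% activity would be about halfway done by 5T.

Finally, I will check the same preparations by gel or FRET. The shortlist will say whether activity was detected, under what conditions and with what detection limit. Any variants below that limit will be listed as tied.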